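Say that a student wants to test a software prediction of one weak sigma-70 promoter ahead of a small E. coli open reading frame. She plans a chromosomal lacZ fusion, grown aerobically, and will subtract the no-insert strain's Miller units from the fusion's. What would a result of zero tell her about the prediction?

The fusion's reading F combines promoter output p with fragment background b. Subtracting the no-insert value n gives F − n = p − (n − b). Background b can be roughly n/2, in which case a real output of n/2 yields zero at any precision. Zero alone leaves her prediction unresolved.

To estimate b, she should change only the −10 element's −11 adenine to thymine. With that mutant reading M, p ≈ F − M. She should assay all three strains together in one host, with at least three independent cultures each, and accept a reproducibly positive F − M as activity.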